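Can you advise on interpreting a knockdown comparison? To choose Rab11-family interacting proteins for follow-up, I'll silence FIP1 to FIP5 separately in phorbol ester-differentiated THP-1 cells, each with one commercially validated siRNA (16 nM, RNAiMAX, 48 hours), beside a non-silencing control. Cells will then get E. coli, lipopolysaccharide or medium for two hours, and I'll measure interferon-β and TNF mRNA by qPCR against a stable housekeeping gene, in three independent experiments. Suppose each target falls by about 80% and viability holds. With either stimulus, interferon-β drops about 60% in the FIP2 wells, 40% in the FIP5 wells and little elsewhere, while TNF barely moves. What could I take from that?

If your follow-up eventually failed, the likeliest culprit would be the single siRNA per gene. Commercial validation and 80% knockdown show that the target falls, but neither they nor the non-silencing control reveal sequence-specific effects on other transcripts. Partial silencing of something in the TRIF–IRF3 pathway could lower interferon-β while sparing TNF. That is credible, especially for the smaller FIP5 effect, but it is an acceptable uncertainty when choosing candidates. General toxicity or transfection effects fit poorly, given the preserved viability, intact TNF response and three largely inactive siRNAs.

You could also wrongly discard a family member, because protein may persist at 48 hours or a relative may compensate. This limits the negative results without undermining the positive ones.

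I would take FIP2 forward first and FIP5 second, as candidate contributors to TLR4-driven interferon-β induction, with little effect on early TNF transcription. The matching lipopolysaccharide result suggests that reduced bacterial uptake alone cannot explain the drop, and is compatible with a role in endosomal TLR4 signalling. Begin the follow-up with independent siRNAs or rescue and a protein check. Treat the ranking as provisional, and FIP1, FIP3 and FIP4 as showing no clear effect under these conditions.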